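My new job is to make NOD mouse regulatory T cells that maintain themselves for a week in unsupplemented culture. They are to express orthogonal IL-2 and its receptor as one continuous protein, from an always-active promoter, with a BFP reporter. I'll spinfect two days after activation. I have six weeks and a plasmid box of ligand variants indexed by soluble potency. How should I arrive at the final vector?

That index tells me what happens when a free ligand meets a receptor already on the surface. I am asking the two to spend their whole existence together. Proximity should encourage binding, but I can't infer signaling lifetime from it. Conceivably a tight pair engages just after synthesis and gets degraded, although that hasn't been tested.

So the top variant in the box might give me bright BFP and starving cells. I would probably blame the NOD background and waste my six weeks.

I need to allow for the soluble ranking reversing, with a weak ligand sustaining the signal and a strong one sitting near baseline. With only two variants behind that finding, I'll screen a range that reaches down to the unpromising selective ones. Each gets glycine-serine and CD25-derived linkers of 15–26 residues, since a single linker could hide a good ligand.

I'll withdraw cytokine and read phospho-STAT5 at 15–18 hours after spinfection and on day three, beside fed and starved controls. The final choice will rest on BFP enrichment from day one to day five, backed by Bcl-2 and dye dilution.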